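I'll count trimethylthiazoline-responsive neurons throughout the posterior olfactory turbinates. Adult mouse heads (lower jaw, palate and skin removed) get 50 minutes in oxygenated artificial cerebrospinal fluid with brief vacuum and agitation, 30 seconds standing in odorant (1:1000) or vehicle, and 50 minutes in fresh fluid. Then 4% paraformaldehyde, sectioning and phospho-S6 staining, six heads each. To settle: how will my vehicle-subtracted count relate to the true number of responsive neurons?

Vehicle subtraction removes phospho-S6 caused by dissection, vacuum and incubation, because both groups experience those. It cannot correct for responsive neurons that never meet the odorant, since that loss affects only the stimulated heads. The count therefore depends on delivery.

The posterior turbinates form narrow, folded recesses normally supplied by sniffing. Removing the palate improves access from below but leaves much of this labyrinth enclosed. Vacuum and agitation fill it with odorant-free fluid, and the stimulus is then applied without either. With a diffusion coefficient of roughly 10⁻⁵ cm²/s, a small molecule travels about 0.2 to 0.3 mm in 30 seconds, whereas the recesses extend for millimetres. A 1:1000 dilution is strong, roughly 8 mM, but concentration falls so steeply with distance that even a thousandfold excess extends the effective reach only to around a millimetre. Transfer will cause some mixing, and retained odorant will spread during the chase, but it will also be diluted and absorbed by tissue. Neither is likely to provide a uniform stimulus.

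Oxygen faces a similar barrier. Deep tissue left unperfused for 100 minutes may lose some ability to phosphorylate S6, which would lower the count further. Conversely, the high dose may recruit weakly tuned neurons on exposed surfaces, but there is no reason for that excess to balance the deep losses.

The vehicle-subtracted count will most likely be a substantial underestimate, concentrated near exposed surfaces and approaching zero in deep recesses. No fixed correction factor can be assigned. Odorant and oxygenated fluid should be perfused through the nasal cavity, or the turbinates exposed in hemisected heads, with a dye confirming access and a broad stimulus confirming that deep neurons can respond. Exposing live, breathing mice would provide the best benchmark.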